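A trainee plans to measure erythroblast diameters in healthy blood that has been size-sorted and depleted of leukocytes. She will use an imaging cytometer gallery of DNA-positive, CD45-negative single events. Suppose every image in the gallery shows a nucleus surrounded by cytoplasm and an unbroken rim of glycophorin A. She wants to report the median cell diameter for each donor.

**When does calling such events erythroblasts go wrong?**

It fails when the call rests only on DNA and absent markers. After this enrichment, about half the nucleated background in healthy blood consists of bare nuclei.

**Does that affect this gallery?**

No. Every event has cytoplasm and a complete erythroid membrane when measured. A bare nucleus has neither, regardless of where or when it lost its cell.

**How should she proceed?**

She should accept the events as erythroblasts, measure their diameters from the brightfield outlines, and report each donor's median as planned.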